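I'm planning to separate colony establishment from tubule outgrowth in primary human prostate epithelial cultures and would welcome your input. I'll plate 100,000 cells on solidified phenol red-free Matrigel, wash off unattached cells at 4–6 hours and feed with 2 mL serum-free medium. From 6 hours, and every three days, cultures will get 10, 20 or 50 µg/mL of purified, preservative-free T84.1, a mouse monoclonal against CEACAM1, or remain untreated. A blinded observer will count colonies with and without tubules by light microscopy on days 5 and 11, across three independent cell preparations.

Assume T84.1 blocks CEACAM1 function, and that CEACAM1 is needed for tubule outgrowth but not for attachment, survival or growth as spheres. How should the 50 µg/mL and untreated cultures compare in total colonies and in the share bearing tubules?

I first wonder what the antibody brings besides CEACAM1 blockade. At 50 µg/mL, IgG is roughly 0.3 µM, a small protein load beside the several milligrams per millilitre in Matrigel. It is purified and preservative-free, so azide is not a concern, and serum-free epithelial cultures lack the serum complement and immune effectors that would kill coated cells. Nonspecific IgG would have to suppress outgrowth substantially while sparing spheres, which I think unlikely. A matched isotype control would help demonstrate specificity, but its absence does not change the prediction.

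Next I consider whether handling could alter the totals. The wash precedes treatment, so both groups start with equivalent attached cells, and those cells are accessible on top of the gel. Since attachment and survival do not need CEACAM1, later feeds should not selectively remove treated colonies. Untreated tubules could join neighbouring colonies by day 11 and lower the apparent count, but that would require extensive merging, which would be visible and could be checked against day 5.

I therefore expect about the same total number of colonies in the 50 µg/mL and untreated cultures, with a clearly smaller share bearing tubules under T84.1. Colonies that would have sprouted should remain as spheres, so the number without tubules rises correspondingly. With antibody renewed every three days, I expect that difference on both days 5 and 11, although the share need not fall to zero.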